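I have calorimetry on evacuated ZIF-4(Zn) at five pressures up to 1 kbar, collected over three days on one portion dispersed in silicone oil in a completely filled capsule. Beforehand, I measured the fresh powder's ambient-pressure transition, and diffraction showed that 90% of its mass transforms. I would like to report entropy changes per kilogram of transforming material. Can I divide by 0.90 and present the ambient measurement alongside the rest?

A hasty extra correction for material lost under pressure would inflate your entropies. Such losses arise when a pressurizing gas enters a flexible framework's pores, where it can lastingly shift the transition and deactivate much of the powder within hours. That powder needs a new ambient scan and new phase fractions.

Your medium was silicone oil, which stays outside the pores, and ZIF-4 is reported to remain reversible in it well beyond your pressures. Go ahead with ΔS(active) = ΔS(total)/0.90, report both values, and keep the fresh measurement as your ambient reference.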